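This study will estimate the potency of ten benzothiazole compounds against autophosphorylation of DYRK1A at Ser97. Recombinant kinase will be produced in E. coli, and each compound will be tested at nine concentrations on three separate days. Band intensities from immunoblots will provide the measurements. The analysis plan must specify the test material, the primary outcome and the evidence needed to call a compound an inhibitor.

The test material will be Y319E, induced from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C. This preparation starts low in p-Ser97 and gains it with ATP. Purified wild type is unsuitable because it gains essentially none, whether cold-expressed or phosphatase-treated.

The primary outcome will be p-Ser97 relative to total kinase after compound pre-incubation and two hours with 100 µM ATP at 37 °C. Mobility shifts will not be scored, since they can occur without Ser97 phosphorylation. Every blot will carry vehicle and no-ATP controls. Fractional activity will be calculated as (compound − no ATP)/(vehicle − no ATP), and a four-parameter logistic fit will give each day's IC50.

Tyrosine and peptide phosphorylation will be secondary outcomes, used to distinguish general inhibition from selectivity for the folding step. Potencies will be reported as provisional, because the mutant can be two- to threefold less sensitive than wild type in peptide assays.

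A compound will be declared a confirmed inhibitor only if it also lowers wild-type p-Ser97 when added before cell-free translation.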